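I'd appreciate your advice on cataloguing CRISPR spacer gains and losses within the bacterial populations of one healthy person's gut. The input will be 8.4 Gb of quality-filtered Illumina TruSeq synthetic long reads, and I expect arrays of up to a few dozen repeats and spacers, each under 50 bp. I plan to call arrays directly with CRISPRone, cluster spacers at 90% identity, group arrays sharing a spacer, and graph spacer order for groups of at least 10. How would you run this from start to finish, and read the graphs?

Each synthetic read is assembled from short reads, so my first question is whether that could drop or shuffle spacers. It would mainly take repeats too long to bridge, or different versions of one locus in the same barcoded pool. Your repeats are under 50 bp, so reads of about 100 bases span them into distinctive spacers, and each pool holds only a few hundred fragments. Whole arrays, roughly 3 kb at most, also fit comfortably within a fragment of about 10 kb. Assembly errors should be too uncommon to change the picture.

I'd go ahead as planned. Run CRISPRone, orient the arrays consistently, cluster spacers at 90%, and group arrays sharing a spacer. For groups of at least 10, draw spacers as nodes and adjacencies as directed edges weighted by read count, marking read ends so that truncation isn't scored as loss.

Read a single path as a conserved array, leader-end branches as acquisitions, and edges skipping internal spacers as losses. The shared trailer end usually holds the oldest spacers.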